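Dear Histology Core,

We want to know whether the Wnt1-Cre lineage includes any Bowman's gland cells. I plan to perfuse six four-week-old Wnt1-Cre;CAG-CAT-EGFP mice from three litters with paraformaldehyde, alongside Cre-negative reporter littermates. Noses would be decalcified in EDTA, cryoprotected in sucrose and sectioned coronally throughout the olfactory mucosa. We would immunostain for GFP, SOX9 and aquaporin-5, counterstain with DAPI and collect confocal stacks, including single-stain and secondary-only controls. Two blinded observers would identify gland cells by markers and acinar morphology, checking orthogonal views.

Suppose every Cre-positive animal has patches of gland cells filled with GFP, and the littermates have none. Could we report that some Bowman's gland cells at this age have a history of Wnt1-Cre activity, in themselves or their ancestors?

The key question is how a gland cell could come to be filled with GFP. In this reporter, Cre must remove the CAT cassette, after which the cell and its descendants can keep making GFP whether or not Cre persists. A signal at four weeks therefore records recombination at some earlier or current stage, which matches your wording.

One alternative is that the fluorescence belongs to a neighbour. Olfactory ensheathing cells and much of the surrounding mesenchyme should be labelled, and their processes lie close to the acini. However, these would produce rims or strands around gland cells. Filled cytoplasm in orthogonal views, together with SOX9, aquaporin-5 and acinar shape, answers that concern well. GFP taken up from neighbours would enter vesicles and be degraded, so it is also unlikely to fill patches of cells.

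Secretory material can autofluoresce or bind antibodies, and a reporter could leak without Cre, but both effects should appear in the Cre-negative littermates. Your single-stain controls address bleed-through. Perfusion fixes soluble GFP in place before the long EDTA and sucrose incubations, and any loss during processing would tend to hide positive cells rather than create them. Recombination in the parental germline or very early embryo should give much more widespread labelling than discrete patches.

Wnt1-Cre could also be active outside the neural crest, including in cells that do not normally express Wnt1. That would matter if you claimed a neural crest origin or endogenous Wnt1 expression, but you claim neither. Likewise, uneven reporter expression could lead you to underestimate the labelled fraction without undermining a statement about some cells.

Please go ahead as planned. With the result you describe, I would be confident in reporting that some Bowman's gland cells at four weeks have a history of Wnt1-Cre activity in themselves or their ancestors. The remaining risk of falsely assigning the label seems small and does not justify changing the protocol.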